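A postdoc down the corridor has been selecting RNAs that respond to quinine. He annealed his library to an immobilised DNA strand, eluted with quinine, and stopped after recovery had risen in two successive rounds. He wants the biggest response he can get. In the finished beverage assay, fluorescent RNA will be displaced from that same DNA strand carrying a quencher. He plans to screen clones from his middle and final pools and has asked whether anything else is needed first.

The finished assay uses the very strand that held the library during selection. Any useful candidate must therefore pair with it and let go when quinine arrives, which is exactly what his Capture-SELEX rounds rewarded.

Capture does cost you candidates when the aim is maximum gene regulation in cells. There, an aptamer can tuck its docking sequence into its own fold and still be an excellent riboswitch, yet be lost in the washes. A parallel ligand column, followed by a deep screen of late pools, offers a way to recover it. In this sensor, such an RNA would bind the quencher strand poorly and glow even without quinine. Its removal has cost him nothing, and a column arm is unnecessary.

He should proceed as planned. He can sequence clones to avoid testing duplicates, anneal each labelled candidate to the quencher strand, and rank them by fluorescence with quinine divided by fluorescence without it. Quinine itself fluoresces, so he should subtract matched blanks. The leaders then need a concentration series and specificity checks in the actual beverage.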